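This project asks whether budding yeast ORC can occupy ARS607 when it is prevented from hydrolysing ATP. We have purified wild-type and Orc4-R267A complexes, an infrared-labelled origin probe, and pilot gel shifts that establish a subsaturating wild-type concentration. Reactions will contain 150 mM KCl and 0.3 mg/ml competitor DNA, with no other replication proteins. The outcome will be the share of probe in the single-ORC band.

Our primary comparison will be wild-type ORC with ATPγS against wild-type ORC with ATP. We will calculate shifted/(shifted + free), normalise to the ATP lane on each gel, and expect similar values.

R267A will not stand in for blocked hydrolysis. Although its footprints look normal under gentle conditions, at our stringency it should miss the approximately sevenfold stimulation by ATP, exaggerating the need for hydrolysis. Because that evidence covers one origin, we will test both proteins with ATP, ATPγS and no nucleotide. Mutant failure where ATPγS supports wild type will count as a separate binding defect.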